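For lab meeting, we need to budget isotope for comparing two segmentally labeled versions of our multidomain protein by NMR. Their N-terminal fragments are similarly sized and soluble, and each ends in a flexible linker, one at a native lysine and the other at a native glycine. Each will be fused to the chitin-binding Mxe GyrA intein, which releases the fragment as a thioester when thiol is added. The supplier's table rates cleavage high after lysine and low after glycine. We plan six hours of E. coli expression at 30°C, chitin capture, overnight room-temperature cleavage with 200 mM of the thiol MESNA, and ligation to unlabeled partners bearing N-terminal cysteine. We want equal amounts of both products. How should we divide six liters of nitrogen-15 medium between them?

The table suggests giving most of the medium to the glycine construct, but you need equal ligated product, and that depends on how much fusion survives expression, cleaves with thiol and then ligates.

Similar size and solubility give me no reason to expect very different expression, and the flexible linkers make a buried junction unlikely in either. That leaves the chemistry of the terminal residue.

Would glycine really cleave poorly? Such tables generally describe a fixed incubation with a few tens of millimolar DTT, often in the cold. MESNA is a less effective cleavage reagent, but 200 mM overnight at room temperature is a forcing treatment. A slow junction has room to catch up, whereas a fast one cannot exceed completion. Incomplete glycine cleavage remains possible, although the rating probably exaggerates it.

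Could easy cleavage hurt lysine? The intein forms its thioester inside the cell too, where water and cellular thiols can attack it. Six hours at 30°C gives a reactive junction considerable opportunity to release your fragment early. That fragment has no chitin-binding domain, so its nitrogen-15 leaves in the flowthrough. A slower glycine junction should be better protected, and a high rating for induced cleavage says nothing about this loss.

Ligation is unlikely to restore the advantage to lysine, since glycine thioesters are known to be among the fastest partners in native chemical ligation. Taken together, these effects make it quite plausible that the supposedly poor construct gives more product per liter, though labs report mixed results on how these two residues compare. I think that is more likely than not, but premature cleavage is a risk I am inferring, and I cannot calculate its size.

Before spending isotope, take a small unlabeled culture of each through your exact procedure in the same minimal medium, comparing intact fusion with free intein at harvest and measuring the final ligated yield.

For the meeting, budget four liters for lysine and two for glycine, and let the pilot adjust those volumes in inverse proportion to the yields.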